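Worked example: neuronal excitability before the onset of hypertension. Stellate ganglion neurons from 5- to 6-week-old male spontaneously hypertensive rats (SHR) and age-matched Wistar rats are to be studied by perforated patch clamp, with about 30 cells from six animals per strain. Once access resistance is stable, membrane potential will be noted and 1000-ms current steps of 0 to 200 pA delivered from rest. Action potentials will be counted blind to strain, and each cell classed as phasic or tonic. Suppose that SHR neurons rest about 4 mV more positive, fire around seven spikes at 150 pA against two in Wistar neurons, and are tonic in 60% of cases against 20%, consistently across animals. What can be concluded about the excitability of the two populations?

I first wonder about delivering steps from rest, since the SHR cells start 4 mV more positive and may simply be nearer threshold. That could contribute to the extra spikes. But resting potential is itself part of a neuron's excitability, so this is a possible explanation of the difference and leaves the observation intact. Holding both groups at a common voltage would help with the separate question of mechanism.

Could the recording create the difference? A leaky seal can depolarize a cell, and accidental rupture of the patch can wash out currents that restrain firing. Either would have to occur preferentially in SHR cells, across six animals, and strongly enough to triple the tonic fraction. That seems unlikely with the same method and stable access. Perforated patch largely preserves intracellular signalling, and any junction potential should be similar in both strains.

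I also consider whether smaller SHR cells might receive more current per unit membrane. Capacitance would show this, but a large size difference is unlikely to be the whole explanation for both a depolarized rest and a shift from phasic to sustained firing. Those cells would still respond more strongly to the same input.

I conclude that stellate neurons from young male SHR are more excitable than those from age-matched Wistar rats under these conditions: they rest more positive, fire about three and a half times as many spikes at 150 pA, and are three times as often tonic. The difference precedes established hypertension, although this comparison does not identify the channels responsible or show that it causes the later rise in pressure.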